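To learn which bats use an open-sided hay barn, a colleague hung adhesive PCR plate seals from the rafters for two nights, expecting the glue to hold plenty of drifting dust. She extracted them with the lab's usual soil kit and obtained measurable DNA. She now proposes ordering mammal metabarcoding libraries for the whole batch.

She should amplify a few extracts and run a gel before spending anything. Seals tend to produce several wrong-sized bands, and switching kits or primers or removing inhibitors is unlikely to help. If those appear, she should resample using dry sterile cotton gauze and DNeasy Blood & Tissue, without bead beating. Both choices matter, since her soil kit could erase cotton's benefit. Paraffin gauze is a poor fallback, offering perhaps half as many taxa. These expectations are untested in barns, so a small pilot with equal-sized collectors is worthwhile.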